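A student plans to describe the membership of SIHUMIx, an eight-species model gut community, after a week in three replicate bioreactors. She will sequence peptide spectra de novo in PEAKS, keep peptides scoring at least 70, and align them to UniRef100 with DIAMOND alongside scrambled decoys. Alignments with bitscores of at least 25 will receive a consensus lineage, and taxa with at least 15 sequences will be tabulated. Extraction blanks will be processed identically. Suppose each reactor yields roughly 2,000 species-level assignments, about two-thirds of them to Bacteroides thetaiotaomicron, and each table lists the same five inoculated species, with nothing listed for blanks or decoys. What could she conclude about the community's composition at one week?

Agreement between reactors, with clean blanks and decoys, supports the five identifications. Whether the other three species were lost depends on what the cutoff could hide. Fifteen of 2,000 assignments is 0.75%, so a member contributing 0.3% would yield about six sequences and be dropped from every table. Such low shares are quite plausible in a community this uneven, and replicates at the same depth share the same limit.

She can conclude that at least five species are present, with B. thetaiotaomicron dominating the species-assigned peptides. The other three may be rare or absent, and she needs species-specific qPCR or targeted peptide measurements to tell which.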